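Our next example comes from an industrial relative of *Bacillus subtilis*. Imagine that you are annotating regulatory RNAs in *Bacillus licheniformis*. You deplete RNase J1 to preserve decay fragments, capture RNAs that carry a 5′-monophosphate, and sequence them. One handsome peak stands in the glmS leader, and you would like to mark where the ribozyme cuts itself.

Before you draw that arrow, ask why the fragment was captured at all. This ribozyme produces a hydroxyl end, which your ligase cannot use. In *B. subtilis* lacking J1, something still unidentified clips off two nucleotides, leaving a monophosphate. The true start, +1, looks empty, while +3 lights up.

Your arrow could therefore land two nucleotides late. We cannot assume that distance holds in another species, so measure it. Phosphorylate half your RNA with kinase, sequence both halves, and place the cut just before the upstream end that treatment reveals.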